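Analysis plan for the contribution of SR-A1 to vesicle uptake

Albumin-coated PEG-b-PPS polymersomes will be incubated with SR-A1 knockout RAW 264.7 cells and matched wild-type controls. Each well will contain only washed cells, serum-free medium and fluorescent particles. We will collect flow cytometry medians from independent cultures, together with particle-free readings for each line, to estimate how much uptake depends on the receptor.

The genotypes can be compared directly. Extra controls become necessary when high-dose fucoidan serves as the blocker, because it raises bare polymersome uptake in serum-free RAW 264.7 cells and makes a flat coated response inconclusive. Here the receptor is removed genetically, and no well contains fucoidan.

We will subtract each line's own background, divide knockout fluorescence by wild-type fluorescence, and report the ratio with its confidence interval. Lower uptake in the knockout will be read as evidence that SR-A1 contributes, and the study will proceed as designed.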